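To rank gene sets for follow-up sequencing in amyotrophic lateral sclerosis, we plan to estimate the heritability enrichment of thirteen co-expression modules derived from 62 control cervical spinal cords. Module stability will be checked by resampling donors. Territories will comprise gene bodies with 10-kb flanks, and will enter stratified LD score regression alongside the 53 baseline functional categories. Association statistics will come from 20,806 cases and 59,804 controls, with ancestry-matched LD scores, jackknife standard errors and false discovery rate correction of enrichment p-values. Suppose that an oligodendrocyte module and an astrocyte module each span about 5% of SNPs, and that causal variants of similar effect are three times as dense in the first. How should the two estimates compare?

Each module's enrichment will be read as its share of SNP heritability divided by its share of SNPs. Because the two territories are the same size and their causal variants have similar effects, three times the density means about three times the heritability, and therefore three times the enrichment.

Modules can look enriched for many traits simply because their genes are long, conserved or rich in regulatory sequence. For that to distort this comparison, such features would have to make the regression credit a module with heritability that it does not contain. The baseline categories model coding, conserved and regulatory sequence, the SNP denominator accounts for gene length, and both territories are drawn by the same rule. Moreover, the difference here is a real one in causal variant density. Even if general gene properties helped to produce it, those variants would still be there to find, and ranking for sequencing does not require them to be unique to ALS.

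We will report both estimates with their jackknife errors and corrected p-values. The modest SNP heritability of ALS will make the observed ratio noisy, so a claim that the modules differ will rest on the standard error of their difference.

The oligodendrocyte estimate should be about three times the astrocyte estimate, within sampling error. For illustration, 15% versus 5% of heritability would give enrichments of 3 and 1. The oligodendrocyte module should rank higher for follow-up.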